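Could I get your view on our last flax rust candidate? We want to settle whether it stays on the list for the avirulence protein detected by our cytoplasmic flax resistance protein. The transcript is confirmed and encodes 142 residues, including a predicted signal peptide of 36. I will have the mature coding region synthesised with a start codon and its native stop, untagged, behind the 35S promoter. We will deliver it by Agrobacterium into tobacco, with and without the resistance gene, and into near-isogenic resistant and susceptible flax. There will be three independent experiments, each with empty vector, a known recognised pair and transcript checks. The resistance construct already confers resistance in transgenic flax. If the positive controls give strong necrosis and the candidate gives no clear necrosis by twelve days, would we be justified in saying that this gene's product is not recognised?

A negative result would be informative only if a working receptor met the protein that the fungus really delivers. The receptor side looks secure. Your construct confers resistance, the near-isogenic flax covers any partner missing from tobacco, and the known pair shows that delivery and necrosis work. Twelve days is generous, and leaving the candidate untagged avoids masking a recognition surface.

Removing the signal peptide is also sensible for a cytoplasmic receptor. But where does that peptide end? The transcript confirms the 142 residues, while cleavage after residue 36 is only a prediction. Most fungal signal peptides are nearer 15 to 30 residues, and programs are better at detecting one than at locating its cleavage site. A length of 36 is possible, but unusual enough to matter when it defines your only construct.

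If cleavage really occurs after residue 22, for example, the natural protein has 120 residues and yours lacks the first 14. In so small a protein, that could remove a receptor contact, a structural strand or a cysteine needed for folding. The product could be unrecognisable or quickly degraded while its transcript looked normal. Your positive controls would still respond, and both hosts would give the same false negative in all three experiments. You would then discard your last candidate without having tested its real product.

The prediction may well be right, but one more construct costs little compared with that mistake. A full-length version alone would not settle it, since secretion could leave too little protein in the cytoplasm. The more direct test is a longer version that still lacks the hydrophobic core.

I would not make the claim from the present design. Add an untagged construct beginning at the earliest plausible cleavage site after that core, and run both together. Resistance-dependent necrosis with either keeps the candidate. If both are negative, I would drop it with reasonable confidence, reporting that neither form was detectably recognised and that protein accumulation was not measured.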